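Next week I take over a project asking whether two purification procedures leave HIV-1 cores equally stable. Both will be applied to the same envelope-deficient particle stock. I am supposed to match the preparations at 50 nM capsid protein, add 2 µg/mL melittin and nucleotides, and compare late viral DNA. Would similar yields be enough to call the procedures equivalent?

I should first test both preparations with and without 40 µM IP6, the capsid stabilizer, at 1, 2.5 and 10 µg/mL melittin. Matching yields could mislead me, since below about 2.5 µg/mL late DNA can form without added IP6. Is that due to retained IP6 or to a protective scrap of membrane? My hunch is at least one of the two. Where dependence is weak, 10 µg/mL is my first candidate. I will compare the procedures only at a dose where both make ample DNA with IP6 and clearly less without it.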